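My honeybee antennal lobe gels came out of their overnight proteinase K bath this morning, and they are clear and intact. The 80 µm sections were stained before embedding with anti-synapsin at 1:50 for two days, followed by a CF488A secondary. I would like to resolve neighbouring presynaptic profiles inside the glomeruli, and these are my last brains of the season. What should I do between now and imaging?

Stain them again before swelling them. Processing has removed some fluorescence, and expansion will dilute the rest roughly 36-fold, but digested tissue can still bind antibodies and become much brighter. Wash out the protease with PBS. Give anti-synapsin at 1:50 for two days, wash, and give secondary at 1:250 for two days, both at 4 °C in your usual buffers. Then wash and expand through six 15-minute water changes. The size of the gain is not well established, so leave one piece without the repeat and compare them at identical settings.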